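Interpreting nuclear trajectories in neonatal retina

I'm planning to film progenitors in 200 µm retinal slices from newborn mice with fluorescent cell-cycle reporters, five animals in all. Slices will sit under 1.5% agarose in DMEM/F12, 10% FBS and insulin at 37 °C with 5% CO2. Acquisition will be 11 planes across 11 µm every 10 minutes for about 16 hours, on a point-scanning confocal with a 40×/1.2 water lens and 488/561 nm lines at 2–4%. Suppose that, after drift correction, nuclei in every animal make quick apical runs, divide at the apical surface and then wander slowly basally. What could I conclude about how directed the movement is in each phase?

Let's start with whether we are watching healthy cells. Each stack is repeated about 96 times, so light damage could accumulate, and a percentage setting doesn't tell us the dose. But damage severe enough to dictate the motion should give stalled mitoses, fragmenting nuclei and movement that fades with time. We have apical runs followed by completed divisions in all five animals, so dying tissue is an unlikely explanation. Comparing early and late tracks would reveal subtler slowing.

Next, we should consider what wandering can tell us. A nucleus born at the apical surface can only move basally, so even random jostling gives net basal displacement. Our thin stack also loses some long tracks. Neither effect would create fast, persistent apical runs, but both limit how well we can measure a weak basal bias.

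So we can conclude that premitotic apical movement is strongly directed, while postmitotic basal movement is slower, much less persistent and largely stochastic at ten-minute resolution. We can quantify that with mean squared displacement against time lag, expecting an exponent approaching two for the apical runs and nearer one for the wandering. This fits active apical transport followed by displacement through crowding, although trajectories alone cannot prove that the basal phase is passive.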